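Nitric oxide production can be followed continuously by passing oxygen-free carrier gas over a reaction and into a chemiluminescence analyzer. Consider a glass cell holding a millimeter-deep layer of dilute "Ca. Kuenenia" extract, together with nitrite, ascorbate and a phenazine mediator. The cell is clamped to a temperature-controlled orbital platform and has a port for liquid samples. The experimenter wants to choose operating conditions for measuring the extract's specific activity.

Let the gas flow, and leave the platform's motor off. Sweeping the headspace and agitating the liquid both appear to serve gas removal, yet their effects on these extracts differ. Renewing the gas raises activity, probably because NO is inhibitory. Shaking has been observed to reduce it. There is also little transport to improve, since NO should diffuse out of a millimeter of liquid in minutes, whereas the reaction runs for hours.

Use 20–40 µg protein per mL, shield the cell from light, and hold it at 30 °C for two to four hours. Withdraw liquid periodically for nitrite analysis, because the analyzer misses any NO that is reduced further. The blank-corrected nitrite consumption in µM/s, divided by protein in mg/mL, gives nkat/mg.

The penalty for shaking is sparsely documented, and neither its size nor its cause is established. To check it in a particular cell, run stationary and shaken replicates at the same gas flow, with enzyme-free blanks for both. Only a higher sustained, corrected rate justifies switching the motor on.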